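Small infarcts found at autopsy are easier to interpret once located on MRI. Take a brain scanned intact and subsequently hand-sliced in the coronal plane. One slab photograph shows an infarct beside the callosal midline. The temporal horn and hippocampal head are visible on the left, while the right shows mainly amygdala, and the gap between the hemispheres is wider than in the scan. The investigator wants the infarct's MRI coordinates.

The widened fissure shows that the hemispheres moved. Their differing levels may thus reflect front-to-back shear as well as obliquity, and no gently curved surface captures shear's abrupt offset.

Fit the photograph separately under left and right 3D hemisphere masks. Conclude each fit with simultaneous in-plane and through-plane optimization of sparse control points, permitting depth excursions of 7 mm or so. Locate the infarct through T = wT_left + (1 − w)T_right, where w declines smoothly from one to zero across the midline. This blend rests on visual assessment, so test it on landmarks withheld from fitting.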